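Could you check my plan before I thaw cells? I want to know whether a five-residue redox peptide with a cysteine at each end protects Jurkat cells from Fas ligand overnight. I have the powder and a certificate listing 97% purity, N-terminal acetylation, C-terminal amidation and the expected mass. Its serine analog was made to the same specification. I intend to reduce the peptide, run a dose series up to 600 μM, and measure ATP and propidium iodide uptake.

Go ahead with the peptide you have and the dose series you planned. Short peptides with terminal cysteines can severely damage cells at these concentrations when their ends are left free, which is how suppliers make them by default. Your certificate shows that both ends are capped, and your control matches, so that concern does not apply and there is nothing to reorder.

1. Reduce the peptide with dithiothreitol for 30 minutes at 37°C, using at least one molecule per disulfide. Give this step the most care, because oxidized material can protect much less well. Settle the amount by measuring free thiols with Ellman's reagent, allowing for the signal from dithiothreitol itself.

2. Prepare the serine analog in the same way, and bring every control to the same final reductant concentration.

3. Run the ordinary tolerance series, with peptide alone from about 10 to 600 μM. Use the medium, cell density and overnight exposure planned for the challenge.

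4. Calculate percent viability as 100 × (treated − blank)/(untreated − blank), where the blank is medium without cells. Keep the doses that leave roughly 90% or more.

5. Add those doses at the same time as Fas ligand. Include untreated cells, ligand alone, peptide alone and ligand with the serine analog.

6. Read ATP and propidium iodide uptake in parallel wells at the same time point.

You can then interpret the plate in the usual way. If the peptide preserves ATP and keeps the dye out, compared with ligand alone, it is protecting the cells. If the serine analog fails to do so, that supports a role for the thiols. Less staining without preserved ATP suggests that death has only been delayed. Should you later change the cell type or stimulus, repeat the titration, since both the useful dose and the degree of protection vary between models.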